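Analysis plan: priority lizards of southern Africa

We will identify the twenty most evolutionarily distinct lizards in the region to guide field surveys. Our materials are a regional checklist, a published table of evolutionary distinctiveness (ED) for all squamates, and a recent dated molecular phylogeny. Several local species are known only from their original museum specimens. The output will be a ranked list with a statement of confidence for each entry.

We will first label each published score as tree-derived or imputed and record the imputation method. A pooled ranking could let that method decide membership, since genus or family means tend to overshoot by over a third, while sharing relatives' ED undershoots by roughly a third to a half.

The ranking will therefore use recalculated values. Holding the molecular topology fixed, we will constrain missing species to their genera or families and sample complete dated squamate trees. On each, ED will be Σ(L/n) from root to tip, where L is branch length and n is the number of descendant species. We will take medians, restrict to regional lizards only afterwards, and report how often each reaches the top twenty.

Evidence on imputation bias is mixed and may not transfer to these lizards. We will check by plotting old against new scores and calculating median log(old/new) by method and family. A shift in tree-derived scores will prompt a review of dating and sampling. If recalculation fails, imputed species lacking independent evidence will be reported as unresolved.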